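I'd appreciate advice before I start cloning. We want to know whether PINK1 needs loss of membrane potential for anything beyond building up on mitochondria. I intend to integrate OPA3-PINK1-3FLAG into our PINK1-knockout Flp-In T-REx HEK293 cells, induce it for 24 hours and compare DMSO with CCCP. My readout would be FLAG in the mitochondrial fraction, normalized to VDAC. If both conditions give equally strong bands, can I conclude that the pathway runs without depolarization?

Make phospho-Ser65 ubiquitin your readout. In the cells you are using, OPA3-anchored PINK1 reaches high levels at mitochondria yet phosphorylates neither ubiquitin nor Parkin detectably, even with CCCP. Two strong FLAG bands would therefore not show a running pathway. Results do differ between labs, with some finding that the fusion recruits Parkin, so the plan includes a direct test.

1. Clone the HSP60 presequence, residues 1–27, in front of PINK1 residues 111–581. After depolarization, this gives about as much phosphorylation as wild type.

2. Keep that whole PINK1 segment. Fusions that start later express normally but fail to activate. Activation depends on engaging the TOM import complex, and disrupting either the helix beginning at Ile111 or the C-terminal extension costs both TOM association and activity.

3. Make four lines in your knockout background, expressing wild type, kinase-inactive D384A, the OPA3 fusion and the HSP60 fusion.

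4. Induce them, then give paired dishes DMSO or 10 µM CCCP for 3 hours.

5. Isolate mitochondria in ice-cold buffer supplemented with phosphatase and protease inhibitors and 200 mM chloroacetamide.

6. Run separate blots for total PINK1, its Ser228 autophosphorylation and phospho-Ser65 ubiquitin. Base your verdict on the last, since autophosphorylated PINK1 can still fail to modify ubiquitin.

7. Read the controls first. Wild type and the HSP60 fusion should give phospho-ubiquitin after CCCP, and D384A should give none.

8. Should the anchored fusion signal, reduce doxycycline until its level matches depolarized wild type. Treat it as active in your system if the signal survives.

I expect the anchored fusion to be abundant and silent in both conditions. It may bypass TOM, or the anchor may distort the helix or misorient the kinase, so its silence would tell you little about the role of membrane potential. In that case, set it aside and do your retargeting work with the HSP60 fusion, reporting phospho-ubiquitin and PINK1 levels separately for DMSO and CCCP.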